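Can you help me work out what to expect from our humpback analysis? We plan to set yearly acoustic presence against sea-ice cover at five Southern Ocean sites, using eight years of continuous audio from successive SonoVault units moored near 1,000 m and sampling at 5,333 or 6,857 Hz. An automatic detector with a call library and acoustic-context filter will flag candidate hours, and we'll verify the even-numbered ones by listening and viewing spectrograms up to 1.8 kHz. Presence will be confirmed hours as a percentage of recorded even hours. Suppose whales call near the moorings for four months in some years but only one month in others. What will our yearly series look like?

Let's follow a call through the system. The mooring adds flow and strumming noise, but mostly below the main humpback frequencies, and nearby calls readily reach 1,000 m. Our two sampling rates preserve sound up to about 2.7 and 3.4 kHz, both above the 1.8 kHz we inspect.

Could swapping recorders manufacture a poor year? A unit would have to lose roughly three quarters of the positive hours. Modest sensitivity differences mostly remove faint calls, and we need only one call per hour. A fault that severe should show in the background noise and in other species' sounds.

The context filter might discard some humpback hours during seal choruses, but is unlikely to erase three months of nearby calling. Listening removes false positives, and using even hours halves both numerator and denominator.

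So we should see clear high and low years, about 33% versus 8% if calls are confirmed in every hour of the calling season and recording covers the year. If only half those hours contain detected calls, we get roughly 17% versus 4%. With similar calling intensity, the roughly fourfold contrast survives, ready to set against sea ice.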